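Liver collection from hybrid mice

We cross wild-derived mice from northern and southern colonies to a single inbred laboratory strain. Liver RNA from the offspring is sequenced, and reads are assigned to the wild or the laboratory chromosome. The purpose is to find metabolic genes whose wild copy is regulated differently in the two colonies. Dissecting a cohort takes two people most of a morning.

1. Alternate colonies at each bench, logging time, order and dissector. Two alleles can respond differently to the circadian clock, so sharing a nucleus does not protect their ratio.
2. Fit each gene with precision weights: log2(wild/laboratory) = colony + cohort + dissector + a cubic in order per dissector. This separates drift from ancestry.
3. Count the order-responsive genes, because drift may be smaller indoors and needs measuring here.
4. Label cohorts dissected colony by colony as confounded, and repeat them. Adjustment cannot reliably distinguish colony from hour.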